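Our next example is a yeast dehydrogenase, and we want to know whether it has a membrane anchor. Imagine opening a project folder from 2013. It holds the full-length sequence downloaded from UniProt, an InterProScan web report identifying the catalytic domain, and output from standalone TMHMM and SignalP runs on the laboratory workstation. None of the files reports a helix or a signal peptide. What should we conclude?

You may remember that online InterProScan in those days could leave out helix predictions for sequences identical to UniProt entries, apparently over licensing. If the web report were all we had, we would withhold judgment until we obtained a fresh calculation.

But look at what else is in the folder. TMHMM itself was run on the complete protein, and the standalone program calculates from whatever residues you give it. Its negative is a real prediction. We therefore write "predicted soluble" and move on.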